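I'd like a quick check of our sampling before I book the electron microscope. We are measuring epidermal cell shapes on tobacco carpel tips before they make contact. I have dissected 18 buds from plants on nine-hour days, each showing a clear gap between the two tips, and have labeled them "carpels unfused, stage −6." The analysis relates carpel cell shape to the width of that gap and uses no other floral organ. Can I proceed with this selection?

Yes, your selection fits the question. Unfused carpels become a poor guide when used to infer anther anatomy, because they stay open while the inner tapetum forms. Your measurements concern only the carpels, and a visible gap directly establishes that their tips have not met.

Prepare the buds as planned, image the tips in a consistent orientation, and measure cell shape and gap width on each specimen. Treat each bud as one replicate and state your selection criterion. You have no need to section anthers or estimate bud ages.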